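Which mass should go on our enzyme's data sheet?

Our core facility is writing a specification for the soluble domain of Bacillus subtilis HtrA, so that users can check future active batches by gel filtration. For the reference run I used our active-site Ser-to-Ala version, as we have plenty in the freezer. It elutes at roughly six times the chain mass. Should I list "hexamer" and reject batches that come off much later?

Run the wild-type domain before writing that specification. The Ser-to-Ala change can make an otherwise monomeric HtrA assemble, so you could end up rejecting good batches. Evidence for this is limited to one enzyme, so check yours.

Keep the same tag and boundaries, confirm a full-length band and β-casein cleavage, then inject both versions at matched concentrations without substrate. Base the sheet on the wild type's apparent mass divided by its sequence mass, even if that indicates a monomer. Refolding your frozen stock to remove peptides is no substitute, because the mutation remains.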